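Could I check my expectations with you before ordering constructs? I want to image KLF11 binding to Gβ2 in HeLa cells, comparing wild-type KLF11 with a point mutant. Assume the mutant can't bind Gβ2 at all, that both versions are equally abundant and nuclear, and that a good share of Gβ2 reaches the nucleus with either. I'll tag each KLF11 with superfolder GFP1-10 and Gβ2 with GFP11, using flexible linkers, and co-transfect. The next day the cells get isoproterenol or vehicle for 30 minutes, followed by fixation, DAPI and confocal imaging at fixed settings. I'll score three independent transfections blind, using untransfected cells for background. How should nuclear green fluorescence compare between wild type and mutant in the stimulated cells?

Let's draw the two fragments and ask what brings them together. An interaction reporter needs halves that rarely assemble unless their partners hold them close. GFP1-10 and GFP11 were engineered for the opposite purpose: they assemble spontaneously, which is why they are used to report protein solubility and localisation. They need only share a compartment.

Now we put in your assumptions. Both KLF11 versions are equally abundant in the nucleus, and plenty of Gβ2 gets there with either. The mutant's GFP1-10 therefore meets GFP11 and lights up without any KLF11–Gβ2 binding. Could true binding still give wild type a lead? It could speed assembly, and that might show at very low expression or early times. But we have overexpressed proteins, plausibly around micromolar, with many hours together. Assembly is essentially irreversible, so the mutant has ample opportunity to catch up. Untransfected cells won't reveal this, because they measure only autofluorescence.

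Next we draw the timeline. Complexes accumulate overnight, whereas isoproterenol is present for just 30 minutes. Assembly and chromophore maturation take tens of minutes to hours, so most of the fluorescence at fixation will have been generated before stimulation. Any new binding adds little to it.

We should therefore expect clear nuclear green in both, at about the same intensity, and probably little difference from vehicle. That would say nothing against the mutant's binding defect. Before ordering, I'd switch to a reversible, low-affinity reporter such as NanoBiT for the 30-minute response, or to FLIM-FRET if we need nuclear images. Proximity ligation would also suit fixed cells. Tripartite split GFP, with GFP10 and GFP11 on the partners and GFP1-9 supplied separately, does depend on proximity, but remains slow and irreversible. Whichever we choose, we should include an unrelated nuclear protein carrying the same tag to define the non-binding baseline.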